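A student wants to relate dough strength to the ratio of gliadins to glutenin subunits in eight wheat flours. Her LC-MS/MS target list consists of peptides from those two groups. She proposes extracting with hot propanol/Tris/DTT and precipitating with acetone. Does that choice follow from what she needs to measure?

Peptide signals come from proteins that first dissolve. Gliadins dissolve in aqueous propanol, and glutenin subunits join them once DTT breaks their disulfide links.

Amylase/trypsin inhibitor totals can read lower this way than with bicarbonate in some wheat flours, a result that varies between labs and merits a local comparison when those are the targets. Her list contains only gluten proteins, which bicarbonate barely extracts.

She should therefore proceed, extracting 50 mg twice for 30 minutes at 60°C with 1 mL of 50% 1-propanol, 0.5 M Tris-HCl (pH 8.8) and 1% DTT.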